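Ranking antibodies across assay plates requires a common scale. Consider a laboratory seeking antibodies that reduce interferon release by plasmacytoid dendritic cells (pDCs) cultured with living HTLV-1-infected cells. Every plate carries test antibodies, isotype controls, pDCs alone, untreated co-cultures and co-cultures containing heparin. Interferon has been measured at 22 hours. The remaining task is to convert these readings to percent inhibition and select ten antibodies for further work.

The customary calculation treats heparin wells as complete inhibition, but in this system they may contain more interferon than untreated wells. The scale then inverts, and the best inhibitors rank last. Virions lodged in the infected cell's surface matrix appear to escape competition, while heparin's many charges probably help pDCs stick to that matrix.

Inspect the raw values, then anchor the scale to pDCs alone:

Percent inhibition = 100 × (isotype − test antibody) / (isotype − pDCs alone).

Apply this within each plate, donor and infected line. On confirmation plates, use the envelope's receptor-binding domain as the inhibition control.

Enhancement by heparin is only sparsely documented, so no standard correction factor exists. To examine it locally, titrate heparin and image conjugates at 4–5 hours, dividing their number by conjugates plus unpaired cells of both types. Additional conjugates and interferon, without a change in the response to a soluble TLR7 agonist, favor an adhesion effect.

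The final ranking describes sensing only. Whether a selected antibody also limits transmission must be determined with reporter T cells.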